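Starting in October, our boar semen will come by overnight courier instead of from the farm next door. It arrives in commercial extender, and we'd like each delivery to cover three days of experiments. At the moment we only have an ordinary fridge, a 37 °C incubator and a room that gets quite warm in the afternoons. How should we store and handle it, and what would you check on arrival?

Buy a 17 °C semen storage cabinet before October, choosing one that both heats and cools. They typically cost a few hundred pounds. Extended boar semen needs 15 to 18 °C, so the fridge would cold-shock it, while the incubator or warm room would shorten its life. As a stopgap, use a thick polystyrene box with bottles of 17 °C water and a min/max thermometer, changing bottles as needed.

Ask for a long-term extender such as Androstar Plus, because your last experiments will be three to four days after collection, which is marginal for BTS. Also request insulated packaging, a temperature logger and three separate doses, so you can open one each day.

For each delivery:

1. Record the collection time and arrival temperature. Query shipments that have been below 15 or above about 20 °C, and reject leaking or foul-smelling doses.
2. Mix gently, withdraw 1 mL and put the rest straight into storage.
3. Warm the sample at 37 °C for 15 to 20 minutes, since stored sperm look misleadingly sluggish at first.
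4. Assess about 200 cells on a warmed slide. Look for at least 70% total motility, and note speed, concentration, clumping, bent tails and bacteria.
5. Keep the doses closed and dark, and follow the supplier's advice on turning them.
6. Each day, repeat the motility check and warm only what you'll use within an hour or two. Wash into experimental medium just before use, and never return warmed semen to the stock.

If motility is poor, give a fresh aliquot 30 minutes of warming. If it is still below about 60%, keep that dose for setup work and request a replacement.

While you still have the farm next door, run one batch through the full routine, ideally alongside a trial shipment. Spread your experimental conditions across all three days too, so that semen age doesn't masquerade as a treatment effect.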